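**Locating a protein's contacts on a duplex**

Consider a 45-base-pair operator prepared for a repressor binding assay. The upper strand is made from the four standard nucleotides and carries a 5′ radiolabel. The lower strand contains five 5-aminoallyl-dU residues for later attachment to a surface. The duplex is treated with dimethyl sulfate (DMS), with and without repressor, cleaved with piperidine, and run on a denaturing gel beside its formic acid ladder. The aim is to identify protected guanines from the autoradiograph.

First establish which strand produces the image. Aminoallyl-dU in a labelled strand adds bands to both the formic acid and DMS lanes and must then be counted in each. Here it lies entirely in the unlabelled partner, whose fragments are invisible, so the standard rules apply. Assign the ladder to A and G, and the DMS bands to G, expecting gaps at C and T. Anchor the numbering on a distinctive purine cluster, then compare background-corrected, normalised intensities. Guanines whose bands weaken with repressor are the candidate contacts.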